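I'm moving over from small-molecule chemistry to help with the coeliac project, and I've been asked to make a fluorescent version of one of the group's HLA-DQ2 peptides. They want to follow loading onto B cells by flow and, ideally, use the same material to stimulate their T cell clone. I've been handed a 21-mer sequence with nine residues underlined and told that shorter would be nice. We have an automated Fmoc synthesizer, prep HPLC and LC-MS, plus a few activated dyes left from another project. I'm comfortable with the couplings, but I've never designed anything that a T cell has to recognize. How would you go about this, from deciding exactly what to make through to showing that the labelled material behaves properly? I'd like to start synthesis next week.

I'd make a 15 or 16 residue peptide, keeping the underlined nine plus four native residues before them and two or three after, with an N-terminal dye on a short PEG spacer. The groove is open-ended, so this usually preserves recognition. Trimming the N-terminal flank further can cost severalfold in potency, and a spacer may not replace those residues. Your epitope may tolerate less, but test that before going shorter.

- Before synthesis, confirm that the underlining marks this clone's core and which glutamines must be glutamate, since most coeliac clones need that deamidation. Avoid a free N-terminal glutamine, which cyclises, by starting a residue earlier.
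- Work at 0.05 to 0.1 mmol on Rink amide, double coupling after prolines. Split the resin to make an acetylated, unlabelled control, and make the 21-mer too.
- Choose a bright, hydrophilic dye such as Alexa Fluor 488 or 647. Couple 1.5 equivalents of NHS ester to purified peptide at pH 8.3, provided there is no lysine. Otherwise, use an added cysteine and maleimide. On-resin carboxyfluorescein is cheaper but dims in endosomes.
- Purify above 95%, confirm by LC-MS and quantify by dye absorbance. Residual unlabelled peptide could falsely validate your conjugate.

Incubate DQ2-positive and DQ2-negative B cells with 0.1 to 10 µM for four hours or overnight at 37°C. Specific signal should fall with excess unlabelled competitor. If nonspecific uptake dominates, use biotinylated peptide and stain cold with streptavidin-PE to see only surface material.

Finally, titrate all three peptides together on the clone. Similar maximal responses and EC50s within about threefold, with no consistent loss across repeats, are reassuring. If labelling costs potency, move the dye to the C terminus, and if trimming does, restore the flanks.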